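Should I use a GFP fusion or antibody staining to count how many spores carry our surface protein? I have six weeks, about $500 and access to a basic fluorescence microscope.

Use a GFP fusion, provided your strain is transformable and you don't already have an antibody against the protein. A custom antibody would probably exceed both your budget and your six weeks, whereas primers, assembly reagents and sequencing should cost about $200 to $300.

1. This week, check that the microscope has a GFP filter set, a camera and ideally a 100x oil phase objective. Borrow a fluorescent spore strain to test it.
2. In weeks one and two, build a C-terminal fusion to monomeric superfolder GFP, with the native promoter and a short flexible linker. Make the N-terminal version alongside it as insurance.
3. In week three, integrate it into the chromosome in single copy, at the native locus or a neutral one such as amyE. This is usually dimmer than a plasmid but labels more consistently. A plasmid can leave many spores dark even when nearly all keep its resistance marker, so you could undercount.
4. In weeks four and five, grow three independent spore preps alongside the untagged parent. Wash them gently three times in cold water and mount them on 1% agarose pads.
5. Pick fields in phase contrast, then photograph fluorescence at a fixed exposure, starting around 0.5 to 1 second. Measure at least 200 phase-bright spores per prep in Fiji.
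6. Spores autofluoresce, so call one positive only if it exceeds the 99th percentile of the untagged control. Report the percentage for each prep, and keep week six for repeats.

Antibody staining is better if you already have a specific antibody, can't modify the strain, or need to show that the protein is exposed, which GFP alone can't tell you. Block with 2% BSA in PBS, then use primary at about 1:200 and fluorescent secondary at 1:500 for an hour each, washing after both. Include spores lacking the protein and a secondary-only control. Buried protein may go undetected, so treat that count as a minimum.

If GFP proves too dim, stain the same strain with a borrowed anti-GFP antibody and a red secondary, which boosts the signal without any recloning.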